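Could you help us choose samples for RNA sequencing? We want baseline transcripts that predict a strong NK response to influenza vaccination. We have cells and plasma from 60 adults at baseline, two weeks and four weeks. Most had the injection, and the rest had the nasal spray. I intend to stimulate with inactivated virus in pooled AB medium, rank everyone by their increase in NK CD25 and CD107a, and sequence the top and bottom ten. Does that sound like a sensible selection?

Fix the ranking before you pay for sequencing. Existing influenza IgG in your medium sustains both markers at every visit, so their increases will be small and your extremes could be largely noise. CD25 will not identify good T cell help either, as it tracks IgG and type I interferon and is not measurably affected by IL-2 blockade. I would build two scores.

First, prepare matched sera. Keep part of one tested lot intact, and pass the rest over protein G Sepharose. Sterile-filter it and verify by ELISA that roughly 95–98% of the specific IgG has gone.

Second, run a pilot, because these patterns have not held in every laboratory. Look for lower CD25 and CD107a with preserved IFN-γ after depletion, and less IFN-γ with anti-IL-2 than with its isotype. If responses are faint, supplement with 12.5 pg/ml IL-12 and 10 ng/ml IL-18, adding controls with those cytokines alone.

Third, obtain the cellular score. Thaw a donor's samples side by side, rest them without cytokines for 4–6 hours, and culture 200,000 cells per well in each serum at 10%, with and without virus. Anti-CD107a goes in immediately, monensin and brefeldin A follow at hour 15, and you harvest at hour 18. Score background-subtracted IFN-γ at two weeks minus baseline within each medium. The depleted value is largely independent of antibody.

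Fourth, obtain the antibody score. Expose baseline cells to split antigen for six hours in that donor's baseline or two-week plasma, and take the difference in background-subtracted CD107a. It can be positive after injection, but expect no rise after the spray. Negative shifts are also known and unexplained, so check stability with four-week plasma, whole inactivated virus or longer culture.

Finally, choose extremes for each score within vaccine type and cytomegalovirus serostatus, and inspect CD57 subsets. Seropositive donors gain little IFN-γ with antigen, so an unstratified comparison could simply give you a cytomegalovirus signature. Assess their enhancement with 5 ng/ml IL-12 plus 50 ng/ml IL-18, and retest your chosen donors before making libraries.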